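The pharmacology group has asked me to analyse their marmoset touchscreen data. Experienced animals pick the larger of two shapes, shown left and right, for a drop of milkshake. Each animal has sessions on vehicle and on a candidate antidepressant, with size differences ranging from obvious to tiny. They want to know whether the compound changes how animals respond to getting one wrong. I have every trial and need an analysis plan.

The standard approach is to compare post-error switching over all trials, but that confuses responding to feedback with doing the task at all. If the compound makes a marmoset drift off and tap one side, those errors could swamp the others. I might report repetition although the animal still switches whenever it is engaged.

I'll start with a logistic regression on size difference, session bias and seven lags of signed wins and errors. Positive error weights that refuse to decay would worry me. So would repetition becoming likelier with each additional miss.

For the main comparison I need engagement trial by trial. I'll fit a hidden Markov model of logistic choices, with size difference and bias as inputs, letting held-out sessions decide among one to four states. Trials above 0.8 posterior probability for an accurate, size-sensitive state count as engaged. Then I'll refit by state and treatment, leaving the lags intact, and report time disengaged separately.

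I can't assume the reversal carries over to marmosets. Simulating animals that change state but ignore history will show how much switching my sorting creates.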